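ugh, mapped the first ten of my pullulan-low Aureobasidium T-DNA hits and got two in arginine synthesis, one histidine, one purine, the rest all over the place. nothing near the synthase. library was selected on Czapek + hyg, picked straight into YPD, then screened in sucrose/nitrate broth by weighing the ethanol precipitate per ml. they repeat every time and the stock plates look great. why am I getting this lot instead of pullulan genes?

You're most likely picking up auxotrophs and other mutants that grow poorly in the screening broth. Precipitate per ml falls whenever there are fewer cells, and sucrose/nitrate supplies no arginine, histidine or purines. Even tight auxotrophs may get through Czapek selection, possibly fed by untransformed cells and Agrobacterium on the plate. YPD then supplies what they lack, so stocks look great, and the defect repeats because it's genetic. Nearly every such survivor scores as low, so they can be rare in the library yet common among hits. The scattered hits may be slow growers too.

To check, purify the ten from single colonies on YPD and confirm they're free of bacteria. Spot equal numbers of washed cells on YPD and antibiotic-free Czapek, including the parent and keeping strains well apart so they can't feed each other. Good growth only on YPD after a week suggests auxotrophy, though plates can miss mild defects.

Also grow the ten and the parent in screening broth from washed, matched inocula. Spin down the cells, wash and dry the pellet, and precipitate the supernatant with two volumes of cold ethanol. Compare pullulan per gram of dry biomass, since OD is unreliable with Aureobasidium's mixed cell forms. Alongside, give the four biosynthetic mutants their matching supplement (arginine, histidine or adenine at about 100 mg/l), with supplemented parent controls. If growth and pullulan return together, you have your explanation.

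Hold off mapping more until you've put the remaining hits through the same checks. I'd keep those with at least 80% of parental growth and under half the pullulan per gram. You need both criteria, because production picks up as nitrogen runs down, so slow growers can still look low after normalising. A later second harvest helps catch those.

For further screening, add about 2 g/l yeast extract, checking first that the parent still produces well. If growth remains uneven, grow in YPD and transfer equal amounts of washed cells into sucrose medium with little nitrogen. Either way, spot hits on Czapek before mapping, since auxotrophs can still run short.

Missing the synthase in ten hits means little, as it's one target against hundreds of genes affecting growth. When you do get healthy low producers, check their precipitate with pullulanase, because other polysaccharides also come down in ethanol and can disguise a complete loss.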